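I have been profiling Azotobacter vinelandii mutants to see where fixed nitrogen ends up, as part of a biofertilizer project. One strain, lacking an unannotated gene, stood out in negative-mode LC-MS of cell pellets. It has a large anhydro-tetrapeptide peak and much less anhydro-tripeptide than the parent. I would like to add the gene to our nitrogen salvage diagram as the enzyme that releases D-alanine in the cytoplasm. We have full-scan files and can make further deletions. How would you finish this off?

Hold off on drawing that arrow. Your two compounds began as pieces of wall, so their proportions depend on what the wall contained. A periplasmic L,D-transpeptidase produces tripeptide stems, and losing it could give your result just as losing a cytoplasmic L,D-carboxypeptidase could. Pellet extracts pool both compartments.

Your existing files may offer the quickest answer. Search them for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. If cytoplasmic trimming has failed, Mpl will be recycling uncut stems, making the first abundant while the second falls. With a missing transpeptidase, I would expect no detectable tetrapeptide precursor.

At the bench, do three things.

First, compare muramidase digests of sacculi from vegetative cultures, and label live cells with a fluorescent D-amino acid. A transpeptidase mutant should lose 3-3 links, tripeptide stems, glycine-exchanged stems and side-wall signal. A carboxypeptidase mutant should keep its signal and may have extra 3-3 links despite lower overall cross-linking. Use molar percentages to calculate that as dimers + 2 × trimers + 3 × tetramers.

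Second, remove the muropeptide importer ampG from parent and mutant, checking that no wild-type copies remain. Measure both pellets and spent medium. If your enzyme is cytoplasmic, the strains should now have similar anhydro-tetrapeptide levels, and UDP-tetrapeptide should sink below UDP-pentapeptide without necessarily vanishing. If the anhydromuropeptide gap remains, suspect a step before import.

Third, look for a signal peptide and image a fluorescent fusion that you have shown to be intact and functional. Test the purified protein alongside an established carboxypeptidase for conversion of disaccharide-tetrapeptide to tripeptide, with pentapeptide left alone.

I am extrapolating from sparse evidence in a different bacterium. Extra transpeptidases, periplasmic carboxypeptidases or a more selective Mpl could change the picture, so trust agreement between tests over any single absent peak. For now, say that the gene affects the tetrapeptide-to-tripeptide balance of turnover products.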